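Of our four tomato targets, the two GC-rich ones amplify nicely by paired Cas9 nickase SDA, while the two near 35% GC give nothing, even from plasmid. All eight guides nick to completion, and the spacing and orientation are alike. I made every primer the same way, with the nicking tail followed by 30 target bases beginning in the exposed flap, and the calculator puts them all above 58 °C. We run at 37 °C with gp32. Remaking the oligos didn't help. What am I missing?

My best bet is that your AT-rich primers are too short at the 3′ end. About 16 of your 30 bases bind the flap, leaving an overhang of about 14 beyond it. Cas9 apparently stays bound and stops the polymerase arriving from the other site, so first-round strands lack the opposite flap sequence and can pair only with that primer's overhang. At 35% GC, 14 bases melt at roughly 35 to 40 °C, too low to start exponential amplification with gp32 weakening the duplex. Your GC-rich overhangs would hold much better.

Recalculate the Tm of the overhang alone for all eight primers, remembering that one weak end can stop exponential amplification. I'd consider the causes in this order:

1. The overhangs are too weak. Keep the guides and extend each primer's 3′ end until the overhang alone exceeds 50 °C, probably 22 to 25 bases here, or about 40 target bases in all. That threshold is a rule of thumb, so try two or three lengths on plasmid. The flap-binding section rarely needs tuning, even with a Tm near 40 °C.

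2. The conditions destabilise AT-rich duplexes. Try gp32 at half and a quarter of its present level, crossed with your usual and doubled primer concentrations, at both 37 and about 32 °C. This needs no new oligos, so start it now, allowing longer at the lower temperature and including blanks.

3. The tail folds back on the primer, or the amplicon contains a site for your nicking enzyme. Fold the full oligos at 37 °C, check for dimers and search both amplicon strands before ordering. Change the tail's spacer bases or shift the amplicon accordingly.

If longer primers don't help, cut the plasmid near the insert, heat-denature it with the primers, cool it, then add the SDA proteins without Cas9. Include a working target as a control. If the AT-rich targets now amplify, the problem lies in the first rounds, while Cas9 is bound.

If neither target responds, move to a more GC-rich stretch of the same gene. In tomato, exons are usually a better bet than introns or UTRs.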